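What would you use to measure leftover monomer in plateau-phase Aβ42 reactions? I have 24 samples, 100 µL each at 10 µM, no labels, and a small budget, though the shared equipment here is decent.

I'd spin out the fibrils and measure the supernatant by reverse-phase HPLC at 214 nm. It costs little per sample and separates Aβ from ThT and most buffer components. Each reaction contains only 4.5 µg, so 5% remaining gives about 110 ng in a 50 µL injection.

1. Run fresh monomer standards from 0.1 to 10 µM first to establish your quantification limit.
2. Spin samples at 100,000g for an hour in a small-volume rotor. Include 0.5 µM fresh monomer to check handling losses.
3. Transfer the top 60 µL into low-binding vials and add acetonitrile to about 20% to limit adsorption. Treat standards identically.
4. Inject onto a wide-pore C8 or C4 column at 60 to 80 °C, within its rating, using 20 to 60% acetonitrile with 0.1% TFA. Heat sharpens the Aβ42 peak considerably. Run blanks to check carryover.

A true plateau may leave only tens of nanomolar, below UV detection. If an upper limit won't do, use an Aβ42 ELISA, where one plate fits all 24 in duplicate. Freeze 5 µL of each supernatant beforehand for this. For rough comparisons, a 6E10 dot blot is cheaper if you can borrow the antibody.

Report the result as soluble Aβ42, since small oligomers also survive the spin.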